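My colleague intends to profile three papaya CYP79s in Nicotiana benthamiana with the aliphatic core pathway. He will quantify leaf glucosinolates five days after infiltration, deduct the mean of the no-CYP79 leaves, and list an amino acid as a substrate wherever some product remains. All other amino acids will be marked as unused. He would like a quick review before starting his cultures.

The deduction could erase weak phenylalanine activity. Expect roughly 1 nmol/g of benzyl glucosinolate in his control, a background that becomes undetectable with CYP79D2. He could therefore be deducting something his candidates' leaves no longer contain.

He should add CYP79D2 as an active control that does not use phenylalanine, keeping downstream strains and doses identical. Subtraction will do for products far above background or absent from the no-CYP79 leaves. The plan can proceed once it reports unsubtracted values beside both controls, names the pathway, and marks background-level signals "unresolved" instead of "unused".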